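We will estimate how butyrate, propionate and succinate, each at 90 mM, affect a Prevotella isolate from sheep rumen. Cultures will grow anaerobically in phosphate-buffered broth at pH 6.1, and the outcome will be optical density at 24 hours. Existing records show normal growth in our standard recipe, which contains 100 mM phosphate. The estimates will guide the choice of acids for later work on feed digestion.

Estimates from the standard recipe alone could have the wrong size or sign, because an otherwise harmless buffer can alter the response to an acid. Whether this isolate behaves that way is unknown. We will therefore cross all acids and an acid-free control with 0, 10, 50 and 100 mM phosphate, using three independent cultures and pH-adjusted media.

The primary model will fit blank-corrected density against acid, phosphate and their interaction. Effects will be presented as ratios to acid-free growth at the corresponding phosphate concentration.

Ionic strength, half the sum of each ion's molarity times its squared charge, will be modeled separately because the treatments largely determine it. An association will not establish cause. Sodium will not be equalized, as that would raise ionic strength without matching it. Separate sodium chloride controls will match each acid's ionic strength.

The headline estimate will use the lowest phosphate level limiting drift to 0.3 pH units, provided adjacent levels agree. Otherwise, we will present every level with its final pH and acknowledge drift as an alternative explanation.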